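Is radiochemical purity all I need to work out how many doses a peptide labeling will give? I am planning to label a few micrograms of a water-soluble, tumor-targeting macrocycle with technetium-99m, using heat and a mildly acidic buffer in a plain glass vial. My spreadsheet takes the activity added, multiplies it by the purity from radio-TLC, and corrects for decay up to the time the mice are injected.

Your spreadsheet could promise five times as many doses as you can draw, or more. At around 5 μg of peptide, plain glass can keep upwards of 80% of the activity, hydrophilic tracer or not. TLC misses this because it sees only the liquid you spot.

Add a recovery factor, which is decay-corrected withdrawn activity divided by starting activity. To get it, label your planned mass and triple that mass in plain and silanized vials, in duplicate, at your real volume and temperature. Count the removed solution and the empty vial each time.

If the loss comes from a limited number of sites on the glass, as seems most likely, extra peptide should shrink the share they take. Your first response to poor recovery should be silanized glass with modestly more carrier.

That need not cost you signal. A technetium PD-L1 macrocycle reaches its highest mouse tumor uptake at intermediate molar activity, although a large excess of peptide competes for tumor binding. Find your own tracer's range by biodistribution, and use the least peptide that recovers well within it.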